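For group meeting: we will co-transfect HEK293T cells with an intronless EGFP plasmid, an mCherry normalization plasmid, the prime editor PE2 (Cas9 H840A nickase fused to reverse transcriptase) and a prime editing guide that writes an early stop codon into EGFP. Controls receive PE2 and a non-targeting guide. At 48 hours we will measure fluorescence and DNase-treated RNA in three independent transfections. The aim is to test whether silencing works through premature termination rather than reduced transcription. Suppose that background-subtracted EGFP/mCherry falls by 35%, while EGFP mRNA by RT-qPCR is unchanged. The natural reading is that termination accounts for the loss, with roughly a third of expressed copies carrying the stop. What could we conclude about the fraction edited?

If premature termination causes the loss, fluorescence should fall while mRNA may stay level. That is coherent here, because an intronless transcript largely escapes junction-dependent nonsense-mediated decay. DNase treatment addresses plasmid contamination of the qPCR, and mCherry accounts for delivery and general expression changes. Unchanged mRNA, if measured precisely enough, also argues against simple plasmid loss or promoter repression.

Could the same observations arise with few stop codons written? The non-targeting control lacks binding and nicking at EGFP as well as editing. Repair of nicks can produce frameshifts that abolish fluorescence while leaving the RNA countable. A bound editor could obstruct elongation, which an upstream amplicon might miss. The guide also necessarily contains sequence complementary to the EGFP message, in either its spacer or its extension, so interference with translation is possible. None of these is established, but neither measurement distinguishes them from the intended edit.

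Even granting that every bit of the loss comes from the stop, the conversion to a fraction fails. The reporter begins expressing soon after transfection, while PE2 must first be made, load its guide and edit the plasmid, with the change reaching the transcribed strand. EGFP is stable for a day or more, so protein made before a copy was edited is still fluorescing at 48 hours. The measurement therefore reflects accumulated production, not the present state of the templates.

The difference could be large. With steady production and negligible protein decay, a stop-bearing fraction that rose linearly from zero to 70% would give a 35% fall. So would a fraction fixed at 35% from the outset, although that is hard to achieve when editor and target arrive together. Delay thus makes the fall an underestimate of final editing, while losses unrelated to the stop make it an overestimate, and there is no reason for the two to cancel.

The result would show 35% less normalized fluorescence without a detectable fall in the assayed RNA, but it would give neither an estimate nor a firm bound for the fraction edited. I would drop "roughly a third" and sequence an amplicon spanning the edit from cDNA of the same RNA samples, counting intended stops and indels separately, before attributing the loss to termination.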